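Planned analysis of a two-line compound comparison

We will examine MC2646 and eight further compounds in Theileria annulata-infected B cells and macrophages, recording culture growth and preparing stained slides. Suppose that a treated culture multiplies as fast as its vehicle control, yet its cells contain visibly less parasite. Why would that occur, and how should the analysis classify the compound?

This outcome is known to occur. At 1 µM, MC2646 lowers parasite load about as much as buparvaquone in both cell types, and host growth stays normal for days. The remaining parasites may suffice to sustain the cells, or treatment may free the host from needing them for ordinary growth, but neither idea has been tested. Our counts will detect the pattern without distinguishing between these explanations.

Because growth would misclassify such a compound, activity will be defined by parasite nuclei per cell for every treatment. The eight compounds will be used at 10 µM and MC2646 at 1 µM, for 48 hours, beside vehicle and 50 ng/mL buparvaquone. We will stain with DAPI and anti-H3K18me1, count host cells in 30 fields, and score parasite nuclei in at least 50 cells per condition, in three experiments. Any experiment in which buparvaquone does not lower parasite counts will be redone.

A compound that reduces those counts with both stains while host numbers equal vehicle will be classified as active in culture and retained.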